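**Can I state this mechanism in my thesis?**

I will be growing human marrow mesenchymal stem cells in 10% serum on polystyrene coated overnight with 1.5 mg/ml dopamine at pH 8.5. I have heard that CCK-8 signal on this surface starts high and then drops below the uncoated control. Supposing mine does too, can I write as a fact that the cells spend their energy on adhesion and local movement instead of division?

No, that part is only a possible explanation. It helps to separate why the signal falls from why division slows.

On heavy polydopamine alone, these cells attach more firmly and divide more slowly. The signal is lower at 24–72 hours because there are fewer cells, each with similar activity. You can say that plainly once your data support it. Labs report differing results, so compare signal and DNA-based cell number with uncoated wells at around 6, 24 and 72 hours, and confirm a deficit with EdU and a dead-cell stain.

Those measurements will not tell you why division slowed. Stronger adhesion may redirect energy into local movement, but surface chemistry and altered protein adsorption may be responsible instead. Free polydopamine is not expected to cause the decrease, yet that cannot prove adhesion is the cause, because physical form or dose could matter as well as contact.

For cultures where you need growth, use a light coating or add collagen. In the thesis, report confirmed slower division as your finding and offer energy diversion as one hypothesis.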